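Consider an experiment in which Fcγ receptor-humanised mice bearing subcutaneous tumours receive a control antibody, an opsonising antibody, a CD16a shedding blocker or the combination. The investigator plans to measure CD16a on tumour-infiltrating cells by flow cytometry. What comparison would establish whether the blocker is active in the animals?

Staining sums the effects of synthesis, internalisation, cleavage and cell composition. A low value therefore need not mean a failed blocker. Indeed, the combination can lower tumour CD16a while inhibiting growth and preserving CD16a on blood NK cells.

It follows that blood should be stained too. Since prevention requires something to prevent, first confirm that the opsonising antibody alone lowers blood NK CD16a below control. Then compare the combination with that antibody alone. If the loss is prevented, conclude that the blocker acts systemically, leaving cleavage itself unproven, whatever the tumour staining shows.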